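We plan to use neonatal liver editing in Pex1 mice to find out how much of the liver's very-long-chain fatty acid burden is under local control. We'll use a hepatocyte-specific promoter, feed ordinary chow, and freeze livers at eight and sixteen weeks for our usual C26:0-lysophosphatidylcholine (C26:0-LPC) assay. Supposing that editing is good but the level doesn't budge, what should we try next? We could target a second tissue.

Your question concerns an entire class of molecules, and your assay follows one member. That member is supplied and consumed by its own set of reactions, so its behavior may say little about the bulk.

This is just what happens with C26:0-LPC in liver-edited Pex1 mice. It can remain at untreated levels through four months while total hepatic C26:0 comes close to wild type. You would conclude that hepatocytes have little control over their burden when correcting them removes most of the excess. Nor would the flat LPC prove an outside source. Supply from blood-forming cells is possible, but so are effects of local remodeling or clearance, and the cause is unresolved.

Before targeting anything else, go back to the same livers, so freeze enough for a second extraction. Hydrolyze the lipids and measure total C26:0, with age-matched untreated and wild-type samples. Add C27 bile acid intermediates as an independent test of hepatic peroxisome function. For each marker, work out the fraction of the mutant excess removed at both ages, which helps distinguish a slow response from an absent one. Answer your question from the total, and report C26:0-LPC as a distinct pool.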